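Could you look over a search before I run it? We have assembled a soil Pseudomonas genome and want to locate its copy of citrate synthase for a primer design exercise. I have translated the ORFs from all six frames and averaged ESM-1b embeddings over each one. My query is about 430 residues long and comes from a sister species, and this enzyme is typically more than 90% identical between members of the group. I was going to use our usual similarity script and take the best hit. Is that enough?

Yes, your usual cosine search is a reasonable way to do this.

The choice of metric needs special care when the target is a short, highly divergent peptide among tens of thousands of ORFs. In that setting, cosine on mean-pooled ESM-1b vectors can miss a true member with every query, and Manhattan or Euclidean distance on unnormalized vectors is the safer choice. Experience with this differs between labs, so such searches need a check with known members against a whole genome.

Your target is a long enzyme that should be almost identical to the query. Its embedding should therefore point in almost the same direction, and you can confirm the match directly.

1. Compute cosine similarity, q·x/(‖q‖‖x‖), between the query q and each ORF x.
2. Sort from highest to lowest.
3. Align the first few hits to the query, and choose the one with high identity along its full length. This separates it from related enzymes such as methylcitrate synthase.
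4. Check its start codon, and design your primers from that locus.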